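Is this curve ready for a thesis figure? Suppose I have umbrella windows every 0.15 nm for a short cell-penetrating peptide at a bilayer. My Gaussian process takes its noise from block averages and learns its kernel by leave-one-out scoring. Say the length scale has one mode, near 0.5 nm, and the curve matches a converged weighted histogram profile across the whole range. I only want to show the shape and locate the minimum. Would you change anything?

You can keep that profile.

There is a real failure to look for in fits like yours. For nonaarginine at a bilayer in one dimension, learning a squared exponential kernel by leave-one-out scoring, with diagonal noise fixed from simulation statistics, collapses the length scale. The profile then has roughly six times the error it would have with inferred noise. That is why a new analysis should normally sample separate histogram and force noise levels along with the kernel parameters. Block averaging alone would not be grounds for assuming you had escaped it.

Your description, however, includes the evidence that matters. A collapsed fit has a length scale far below the window spacing and a distorted curve. Your single mode is more than three times the spacing, and your curve agrees with a converged reference. The collapse is absent from your data, so finish in the usual way.

1. Retain the block-averaged variances and the kernel you learned.
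2. Evaluate the conditional mean and covariance on a fine grid within the sampled range, handling the unknown window offsets as you did in the fit.
3. Choose a reference point in bulk water, and shift both the Gaussian process curve and the weighted histogram curve to zero there.
4. Calculate the band for differences from that point. At position x, with reference r, the variance is Var(x) + Var(r) − 2Cov(x,r). State in the caption that it is conditional on your kernel and supplied noise.
5. Overlay the two curves so that readers can see their agreement, and read the position of the minimum from the grid.
6. Give the window spacing, the length scale and the source of the variances in your methods section.

Use the existing fit for the figure and report its minimum.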